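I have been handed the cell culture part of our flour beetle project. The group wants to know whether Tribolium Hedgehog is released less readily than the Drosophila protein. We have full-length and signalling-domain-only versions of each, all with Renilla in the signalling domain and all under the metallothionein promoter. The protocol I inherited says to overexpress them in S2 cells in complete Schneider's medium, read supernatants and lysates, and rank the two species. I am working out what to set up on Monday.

What catches my eye is that serum is the only sterol source for cells being asked to make a lot of Hedgehog. Insect cells cannot synthesize cholesterol, and each precursor needs a molecule of it to mature by self-cleavage. If supplies run short, precursor stays in the endoplasmic reticulum and brightens the lysate. I could report a species difference in release when one construct simply outruns the cholesterol supply further.

Supplementation helps overexpressed fly Hh-luciferase. I have no direct evidence for the beetle protein, so I will build that check in.

1. After transfection, I will divide each culture among 0, 0.5×, 1× and 2× water-dispersible cholesterol. With a 250× stock, that means 0, 2, 4 and 8 µL per mL. I will also try to get the carrier alone, in case it changes release.
2. I will keep those doses in every feed for five days, then in fresh medium with 100 µM copper sulfate for 36 hours.
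3. I will blot lysates for the Renilla-tagged signalling domain and find f = processed/(processed + precursor). The fly bands should lie near 56 and 80 kDa. I will calculate the beetle sizes from our construct.
4. I will measure R = medium activity/lysate activity, with cotransfected cytoplasmic firefly luciferase to track health. A shortage should show as rising f and R for full-length protein, with no gain for its truncated partner.
5. I will compare species at the lowest common dose where both f values have plateaued and the cells remain healthy.
6. I will report dose, f, R and R/f. The last approximates release relative to mature cellular protein, provided both forms emit equally and only the processed one gets out.

Any remaining difference will describe release from S2 cells. It could reflect trafficking, so I will not call it a difference in anchor strength.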